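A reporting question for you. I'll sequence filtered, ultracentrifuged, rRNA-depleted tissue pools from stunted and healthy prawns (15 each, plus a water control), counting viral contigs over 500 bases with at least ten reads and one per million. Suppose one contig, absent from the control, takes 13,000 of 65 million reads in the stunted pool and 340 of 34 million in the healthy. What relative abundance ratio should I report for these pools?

The first thing I notice is that the stunted library is nearly twice as deep as the healthy one, so the raw count ratio of about 38 needs normalising. In the stunted pool, 13,000 of 65 million is 200 reads per million. In the healthy pool, 340 of 34 million is 10 per million. That gives 20, and since it's the same contig in both, its length cancels.

Is the smaller number solid enough to divide by? It's 34 times your read cutoff and ten times your abundance cutoff. Simple counting error on 340 reads is roughly 5%, which is small beside a twentyfold difference.

I'd also wonder briefly whether those reads leaked over from the stunted library. To explain them all, about 2.6% as many reads as you found there would have to land in that one sample, which is well above typical index misassignment between a given pair of libraries. The water control has none, so nothing points to reagent contamination or appreciable spillover either. I'd take the healthy count as it stands.

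Filtering, ultracentrifugation and rRNA depletion all change what makes up the total reads, but both pools get the same treatment, and you're asking for the contig's relative share of those enriched libraries. Reads per million measures exactly that. Having one pool of 15 per group is also fine for a descriptive ratio between these two pools.

So I'd report **20:1, stunted to healthy**. You could write: "The contig's relative abundance was 20-fold higher in the stunted pool than in the healthy pool (200 versus 10 reads per million; 15 prawns per pool), and it was not detected in the water control."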